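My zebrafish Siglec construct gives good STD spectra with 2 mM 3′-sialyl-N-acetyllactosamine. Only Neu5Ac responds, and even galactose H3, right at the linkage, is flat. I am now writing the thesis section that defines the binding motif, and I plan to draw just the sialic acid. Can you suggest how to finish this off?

These signals arise when saturation passes from the protein to nonexchangeable ligand protons within about 5 Å. Galactose bound through O4 and C6 can therefore leave H3 flat while forming nearly a third of the interface. How commonly it does so is unknown.

Before drawing, compare your glycan with its 6′ isomer and 2-O-methyl-α-Neu5Ac in matched samples at 2 mM. Three binders would justify drawing sialic acid alone. If only your original binds, the motif probably includes α2,3-linked galactose. Confirm by competition, and state the tested concentration beside any negative.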